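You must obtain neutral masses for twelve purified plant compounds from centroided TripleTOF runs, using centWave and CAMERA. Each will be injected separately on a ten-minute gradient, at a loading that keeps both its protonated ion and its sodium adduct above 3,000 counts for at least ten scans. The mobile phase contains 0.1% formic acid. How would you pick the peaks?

Model answer: The obvious worry is that co-eluting compounds will mimic adducts, but these are purified and injected singly.

Needing two signals per identification does recall protein pull-downs, where insisting on capture in both directions rejects real partners that work in only one. Such rules do harm when some true cases cannot meet them. In TripleTOF work, centWave's default prefilter requires three scans at 100 or more, so it can erase faint adducts and leave CAMERA with lone ions.

Here neither member of the pair is faint. Both exceed the required intensity thirtyfold, for more than three times the required number of scans. Use centWave with its default prefilter, match the peak width to the chromatography, and annotate with CAMERA as usual.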